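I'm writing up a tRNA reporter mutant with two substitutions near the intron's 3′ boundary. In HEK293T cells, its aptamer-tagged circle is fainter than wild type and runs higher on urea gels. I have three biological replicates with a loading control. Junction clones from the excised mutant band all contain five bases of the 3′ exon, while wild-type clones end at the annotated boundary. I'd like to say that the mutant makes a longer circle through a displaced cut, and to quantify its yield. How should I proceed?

Go ahead with that interpretation. It would be premature if it rested on band position alone, because substitutions can slow a circle whose junction is unchanged, perhaps through folding or modification. Your clones contain exon sequence that the wild-type circle lacks, which is direct evidence of a changed boundary.

1. Show each junction aligned to its own precursor. Mark both ends of the intron and the five exon bases, and state how many clones you read.

2. Calculate the circle's length from that alignment. With the 5′ boundary unchanged, it is the wild-type length plus five nucleotides. Present the gel alongside as agreeing with a longer product.

3. Measure the circle and precursor bands on unsaturated images, subtracting local background. For each lane, divide the circle signal by the sum of the circle and precursor signals. Plot all three replicates for each construct, with their mean.

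4. Normalize each band to your loading control as well. An unstable precursor makes the circle fraction look higher, so readers need to see whether the circle, the precursor or both have changed.

5. Confirm that the mutant aptamer is equally bright. Transcribe both precursors in vitro, run them on a gel, and image with the aptamer dye followed by a total RNA stain. Divide the first signal by the second. Similar ratios support your comparison, whereas a lower mutant ratio means that some of the faintness could come from misfolding.

6. Report position and yield separately. For position, you can write, "The mutant circle includes five nucleotides of the 3′ exon, indicating that cleavage at the 3′ splice site is displaced downstream." Follow that with the circle fractions you measure.

You do not need to investigate alternative conformations before making this claim, since the sequences already support it.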